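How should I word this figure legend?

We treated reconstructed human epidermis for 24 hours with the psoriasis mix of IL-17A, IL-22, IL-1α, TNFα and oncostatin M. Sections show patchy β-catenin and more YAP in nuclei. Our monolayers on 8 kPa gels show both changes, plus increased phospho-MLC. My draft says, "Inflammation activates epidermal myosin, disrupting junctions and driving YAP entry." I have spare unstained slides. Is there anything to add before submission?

Your sections support the junction and YAP observations, but the myosin claim may be backwards. With this mix, phospho-MLC increases in monolayers regardless of gel softness, while in layered epidermis it can decline within 24 hours. Patchy junctions and nuclear YAP accompany either outcome.

Use the spare slides for pSer19 and pThr18/Ser19 MLC. In controls, find the basal cytoplasmic staining of the former and the suprabasal honeycomb of the latter. Image everything at identical settings, subtract background, and divide the treated epidermal mean by the control mean. Then compare individual layers and honeycomb continuity. I would expect weaker staining and a broken honeycomb. Confirm IL-8 or CCL20 induction, and repeat across separate cultures, since this behavior has had little testing beyond one cell line.

Give YAP its own panel, plotted as a background-corrected nuclear-to-cytoplasmic ratio. If the stains agree, write, "Cytokines disrupt junctions and increase nuclear YAP while reducing epidermal MLC phosphorylation."

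Blebbistatin would not easily settle causation, because it disrupts junctions and raises nuclear YAP in monolayers by itself.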